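In single CLC-0 channels in oocyte patches, the inactivation-suppressed mutant Y512A still closes both pores frequently and for long periods at −60 mV and intracellular pH 7.4. Some extra closures last under 200 ms and blend into the tail of the roughly 10 ms fast-gate closures. If you remove only obvious gaps, you count these as ordinary fast closures and can underestimate the fast gate's open probability (Po) and opening rate.

The long closures fit the definition of slow gating. The brief ones are probably slow-gate closures too, since acidic pH, which promotes inactivation, enlarges the tail. However, an extra closed state in each pore could also contribute.

If you can choose the background, use C212S. Under the same conditions, expect essentially no closures beyond 100 ms, although briefer slow closures may hide among the fast ones.

To analyze a record, inspect a copy filtered at 5 Hz to expose long closures, and idealize a separate copy, filtered at 100 Hz, into three current levels. Remove every zero-current event longer than 50 ms, including its contribution to total time. From the remaining times with zero, one and two pores open, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

This cutoff is workable, but not shown to beat others, and any slow closures under 50 ms remain. It sacrifices under 1% of fast closures if they average 10 ms, so confirm that duration in your record. Report the fraction of time excluded and how Po changes with cutoffs from 40 to 100 ms.

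To skip or assess the cutoff, plot zero-current dwell times and compare occupancies with (1−Po)², 2Po(1−Po) and Po², before and after exclusion. If uncut data show one exponential and matching occupancies, analyze as usual. If only the cut data pass, keep the cutoff. If a mismatch or clear second component remains, fit additional closed states. This check detects extra closures but cannot explain the brief ones, because independent pores with an extra state also give matching occupancies.

The mutant comparison holds at −60 mV in symmetrical 140 mM chloride, and is not established for other conditions or CLC channels. At intracellular pH 5.0, even C212S develops closures lasting hundreds of milliseconds. You need no cutoff to measure current amplitude from resolved levels, or overall open probability including both gates.

For fast-gate measurements, choose C212S at pH 7.4 when you can, and apply the 50 ms cutoff with either mutant. Under other conditions, run the check, and if it fails, first try a cutoff of five times the fast zero-current time constant.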